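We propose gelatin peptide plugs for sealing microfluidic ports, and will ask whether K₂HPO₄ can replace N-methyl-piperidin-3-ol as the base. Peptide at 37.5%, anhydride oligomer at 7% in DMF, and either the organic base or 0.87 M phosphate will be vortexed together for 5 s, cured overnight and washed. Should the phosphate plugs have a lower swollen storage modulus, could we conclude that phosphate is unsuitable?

Review: Both arms get identical handling, yet the two additives may need different times to blend in. If one briefly drives material out of solution just as solidification starts, the product inherits those irregularities, and a difference in mixing passes for a difference in chemistry.

That applies here. A quick vortex suffices for the organic base, but concentrated phosphate forms a white precipitate with the peptide, probably by local salting out, and the oligomer begins linking the uneven mixture. Expect weaker phosphate plugs for that reason alone. You would be rejecting a usable base.

Because the precipitate redissolves, please specify that one volume of phosphate stock is mixed thoroughly with four of peptide for at least 30 s, and until fully clear. An equal volume of oligomer follows, with a 5 s vortex and prompt casting. Don't move phosphate to the end instead, since linking could then proceed around undissolved material. Allow about three times longer for gelation. The two sets should then be broadly comparable, and before interpreting any remaining weakness, confirm that every premix had cleared.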